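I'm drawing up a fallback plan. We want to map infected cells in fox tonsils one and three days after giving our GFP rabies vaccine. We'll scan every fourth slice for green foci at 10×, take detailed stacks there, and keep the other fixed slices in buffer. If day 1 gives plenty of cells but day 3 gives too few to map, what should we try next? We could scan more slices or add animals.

Both options would enlarge the sample while keeping the same way of deciding where to look. If the cue that guides a search weakens with time, late targets are passed over however much material you examine. More sampling then gives a more precise version of the same shortfall.

Your cue is green fluorescence, and in fox tonsils it becomes an incomplete guide after the first day. Initially it overlaps with viral nucleoprotein, but from day 2 there can be intensely nucleoprotein-positive cells without it. The explanation is probably that nucleoprotein collects in long-lived inclusions as free GFP is lost. Nobody has put a figure on the missing share. You might therefore decide that the infection had nearly ended while the cells you wanted were still in your slices.

Go first to the stored tissue from both days, and identify infected cells by nucleoprotein, green or otherwise. Stain with rabbit anti-nucleoprotein, a red secondary and Hoechst, alongside unvaccinated and secondary-only controls. Redo the overview scans in the red channel, since returning only to green foci would carry the bias forward. Take stacks fine enough to show cytoplasmic inclusions, flag debris or signal confined to phagosomes, and add each cell's GFP status to the map last.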